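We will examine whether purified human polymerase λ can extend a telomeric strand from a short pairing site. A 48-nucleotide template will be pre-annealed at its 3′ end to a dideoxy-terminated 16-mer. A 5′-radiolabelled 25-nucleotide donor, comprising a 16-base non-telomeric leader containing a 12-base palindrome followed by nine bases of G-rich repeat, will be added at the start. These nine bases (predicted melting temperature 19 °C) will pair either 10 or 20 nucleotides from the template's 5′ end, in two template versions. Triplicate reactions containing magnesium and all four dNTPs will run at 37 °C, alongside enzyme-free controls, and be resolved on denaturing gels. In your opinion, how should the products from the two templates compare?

The donor could in principle lengthen without using the intended template. Its palindrome can form a hairpin or a dimer, but either structure lies within the leader and leaves the nine G-rich bases as an unpaired 3′ tail. Self-priming needs a paired 3′ end with template beyond it, which the palindrome does not supply. Untemplated addition by polymerase λ is weak in magnesium and would mostly add one or a few nucleotides. Neither route should produce endpoints that shift by ten nucleotides between templates, and a donor-plus-enzyme lane would show this background directly.

The nine-base pairing is also unstable at 37 °C, well above its predicted melting temperature. This would prevent extension if a lasting duplex were required, but polymerase λ can capture and stabilise short, transient pairings, and each added nucleotide strengthens the duplex. The likely cost is yield, and it applies to both templates.

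The remaining components are unlikely to change the comparison. The dideoxy 16-mer cannot be extended and covers the template's 3′ end, discouraging fold-back priming. It leaves 32 bases exposed, enough for the nine-base site and either 10 or 20 bases of template, and it sits behind the direction of synthesis. Only the donor is labelled, and its short hairpin should melt in a warm denaturing gel.

Both templates should therefore support extension, with products differing by ten nucleotides. Taking the stated distances as the bases left to copy, the 25-nucleotide donor should reach about 35 nucleotides on the first template and 45 on the second. Because polymerase λ is fairly distributive on open templates, intermediate bands and substantial unextended donor are likely, with a smaller share reaching full length on the longer stretch. Enzyme-free controls should remain at 25 nucleotides. The shift in endpoint would demonstrate templated extension from the pairing site.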